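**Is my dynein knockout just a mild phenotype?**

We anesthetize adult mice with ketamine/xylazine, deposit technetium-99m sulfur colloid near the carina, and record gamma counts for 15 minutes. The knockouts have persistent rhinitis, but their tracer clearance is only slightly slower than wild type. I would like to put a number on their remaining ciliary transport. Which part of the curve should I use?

**Best answer:** No part of those curves isolates cilia. Quiet breathing can give mice with motionless cilia about four fifths of normal clearance. You cannot subtract it, because airflow adds little until cilia fail.

Euthanize both genotypes by anesthetic overdose, confirm death, and immediately deposit tracer and image, keeping them horizontal at 37°C. Normal clearance largely persists, while clearance without working cilia approaches zero. Fit roughly the first five minutes and report 100 × knockout slope/wild-type slope. Results vary among labs, so verify both expectations with wild-type and known immotile mice.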